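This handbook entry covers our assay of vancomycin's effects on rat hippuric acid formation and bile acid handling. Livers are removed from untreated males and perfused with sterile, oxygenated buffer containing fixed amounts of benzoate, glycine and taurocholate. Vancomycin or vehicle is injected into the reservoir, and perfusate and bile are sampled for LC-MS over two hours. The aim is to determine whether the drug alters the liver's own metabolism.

In intact rats dosed repeatedly, injected vancomycin may affect gut bacteria, so lower hippuric acid or secondary bile acids cannot simply be credited to the host. Here the drug meets only an isolated liver, with precursors supplied in the buffer. The ordinary vehicle comparison is therefore valid.

1. Randomize livers to drug or vehicle, and keep donor fasting and surgery times consistent, because both influence hepatic metabolism.
2. Collect a baseline sample after equilibration, so that preexisting differences between organs are visible.
3. Monitor oxygen uptake, bile flow and lactate dehydrogenase release, since a deteriorating preparation can mimic specific inhibition.
4. Calculate hippuric acid production and taurocholate clearance per gram of liver, correcting for the volume withdrawn. This makes organs of different sizes comparable.
5. Compare drug with vehicle, treating each liver as one experimental unit, because successive samples from an organ are correlated.
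6. Report differences as acute hepatic effects at the tested concentration. No fecal assay or microbiota control is needed, because there is no intestine in the circuit.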